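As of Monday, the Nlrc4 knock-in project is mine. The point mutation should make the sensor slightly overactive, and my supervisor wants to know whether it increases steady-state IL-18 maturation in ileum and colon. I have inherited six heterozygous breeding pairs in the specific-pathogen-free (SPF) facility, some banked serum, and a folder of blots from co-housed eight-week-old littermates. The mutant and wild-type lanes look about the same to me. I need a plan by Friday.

The standard move would be to repeat the littermate comparison more carefully, but every mouse would still carry commensals that push gut IL-18 up. A small mutant effect could stay hidden however well I match cages. Those blots therefore settle nothing. I need germ-free mice, in which the wild-type signal should almost vanish and any IL-18 driven by the mutation has a chance to show.

I will start with the banked serum, since circulating IL-18 can differ even in SPF mice and would strengthen my request. Next I will ask the gnotobiotic core to put heterozygous embryos into germ-free foster females. Intercrossing those pups will give me homozygous and wild-type littermates several months from now. They must stay in isolators until harvest and pass both culture and 16S PCR.

I want both genotypes in both kinds of housing, matched for age and sex, with pilot variance setting the numbers. Dropping the SPF arm would leave me unable to test masking or catch a phenotype that needs microbial ligands.

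At harvest I will take serum and snap-freeze whole ileum and colon after flushing and weighing them. Stripped epithelium might give me only precursor. Everything goes into the same ELISA run, normalized to total protein, and onto blots with a single mouse in each lane. I need a stronger 18 kDa band, because extra 24 kDa precursor could inflate the ELISA.

For each segment, I will fit genotype, housing and their interaction. That last term is the mutant excess in germ-free mice minus the mutant excess in SPF mice.

Could I take a shortcut? Antibiotics leave bacteria behind and are unvalidated for this, while infection or macrophage stimulation may drive both genotypes equally. I will stay with rederivation. The precedent is slim, though, so my first check will be whether germ-free wild types fall well below SPF wild types.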